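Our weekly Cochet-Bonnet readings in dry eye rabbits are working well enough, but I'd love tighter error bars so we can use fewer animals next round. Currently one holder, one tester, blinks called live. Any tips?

Your cheapest gain is probably better baselines and analysis. Measure each rabbit on two or three separate days before inducing dry eye, then use that average as a covariate in a mixed model of all the weekly readings. If both eyes get the same treatment, average them or nest them within rabbit, since they aren't independent.

At the bench, keep your holder and tester, and add a phone filming at 120 fps or more. Live calls can still guide the filament length, while blinded review catches lash touches and early blinks. Use 5 mm steps to find the rough threshold, then 2.5 mm steps around it, with five touches per length. Record every response so you can fit a 50% threshold. If the video often shows blinks starting just after the filament lifts, score those separately, since in dry eye rats they can mask a reduced response during pressure, though rabbits may differ.

Nylon softens in humid air, so log humidity, check the force on an analytical balance weekly, and replace kinked filaments. Test the same central spot at the same time of day, before Schirmer strips or drops.

To see where effort will pay, retest about six rabbits on consecutive days. If each varies a lot, average two sessions per time point. If the differences are mostly between rabbits, concentrate on baseline adjustment and balanced allocation. Sample size scales with variance, so cutting the standard deviation by 20% saves roughly a third of the animals.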